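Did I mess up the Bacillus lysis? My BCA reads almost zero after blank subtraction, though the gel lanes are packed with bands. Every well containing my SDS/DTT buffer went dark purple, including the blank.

Your lysis is almost certainly fine, given those packed lanes. The problem is the DTT. BCA measures copper reduced by protein, and DTT reduces copper directly, so even a few millimolar gives a high background. At typical lysis concentrations it saturates both blank and samples, leaving nothing after subtraction. SDS is tolerated up to about 5%.

Keep the lysates and remove the DTT from a small aliquot. Add 200 µL of cold acetone to 50 µL of lysate, leave it at −20 °C for an hour, and spin at 15,000 g for 10 minutes. Wash twice with cold 80 to 90% acetone, air-dry briefly, and redissolve in 50 µL of 2% SDS without DTT, warming if needed. Overdried pellets are hard to dissolve. Take a buffer blank and your BSA standards through the same steps to allow for losses. If that blank stays pale green, you've fixed it.

Dilution is quicker if your lysates are concentrated. You need DTT below about 1 mM, so a 5 mg/mL lysate in 50 mM DTT is still just measurable at 1:100. Make the standards in equally diluted buffer, and check that two dilutions give the same original concentration.

If you'll use this buffer regularly, the Pierce 660 nm assay with its ionic detergent compatibility reagent handles both ingredients, as does tryptophan fluorescence. Reducing agent compatible BCA only tolerates about 5 mM DTT, and ordinary Bradford will fail because of the SDS. If you only need even gel loading, comparing total Coomassie signal between unsaturated lanes is good enough.

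Next time, lyse in SDS without DTT, set aside an aliquot for BCA, and then add DTT to the rest.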